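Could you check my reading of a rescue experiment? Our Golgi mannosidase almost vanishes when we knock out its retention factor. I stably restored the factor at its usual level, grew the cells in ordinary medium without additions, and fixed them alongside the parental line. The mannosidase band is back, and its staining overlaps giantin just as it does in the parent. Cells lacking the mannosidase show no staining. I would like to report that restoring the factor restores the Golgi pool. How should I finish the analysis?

A quick reading could mistake stalled protein for retained protein if the rescue came from prolonged bafilomycin A1, which appears to block Golgi exit. Tracing degradation would then require blotting lysosomes isolated without that drug, with and without protease inhibitors. Your cells grew in plain medium and were rescued genetically, so that concern does not apply.

Take the staining at face value. Subtract the background measured in mannosidase-null cells, divide giantin-associated signal by whole-cell signal, and compare with the parent across independent cultures. Report this alongside the blot as restoration of the Golgi pool.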